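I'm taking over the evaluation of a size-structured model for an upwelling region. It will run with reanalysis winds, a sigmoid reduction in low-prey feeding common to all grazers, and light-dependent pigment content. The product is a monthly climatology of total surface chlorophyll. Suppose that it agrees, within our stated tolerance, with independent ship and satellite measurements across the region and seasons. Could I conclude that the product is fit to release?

A common rule for consumers of every size makes me pause, since it can favour one competitor while the total conceals the shift. With this sigmoid, small phytoplankton can displace coastal diatoms, probably because they get too much protection on top of their advantage in nutrient uptake.

That misleads people when they take a correct total as evidence for its parts. My product is the total itself, and it will be compared directly with independent measurements of the same quantity, over the same waters and seasons. Bulk chlorophyll is also something that a shared sigmoid can reproduce plausibly, so agreement would be no surprise.

The ordinary conclusion would hold. I'll calculate bias and error by month and area, and release the climatology if they meet the tolerance.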